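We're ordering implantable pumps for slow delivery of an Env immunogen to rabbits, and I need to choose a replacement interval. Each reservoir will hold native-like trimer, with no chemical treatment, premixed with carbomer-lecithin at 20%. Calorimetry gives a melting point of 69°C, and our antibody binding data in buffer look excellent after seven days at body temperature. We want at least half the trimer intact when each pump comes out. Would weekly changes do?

Hold the order, because those pumps could deliver no recognizable trimer for most of each week. At 37°C, carbomer-lecithin can remove all detectable binding within three days, at the apex and CD4-binding site alike. Your calorimetry and buffer data cannot rule that out.

Incubate the real reservoir mixture and sample at 0, 2, 6, 12, 24, 48 and 72 hours. Test late samples at minimal dilution against an adjuvant blank. For a quaternary antibody and one recognizing both monomer and trimer, calculate 100 × response / untreated starting response in the linear range. Record open-form binding directly and confirm integrity on native gels. The interval must end before either retention falls below 50%.

That will probably be too short for surgery, so expect to reformulate. Saponin complexes leave about half after a week, which is borderline for you. Glutaraldehyde-fixed trimer can last the week in either adjuvant, though fixation may reduce apex binding. These estimates come from few trimers, so run fixed and unfixed protein together for the full interval before choosing.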